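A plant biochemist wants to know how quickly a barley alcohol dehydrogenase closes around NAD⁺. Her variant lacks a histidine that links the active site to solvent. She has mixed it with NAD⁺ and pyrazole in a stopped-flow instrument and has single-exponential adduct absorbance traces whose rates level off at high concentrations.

Start from what produces the signal. Enzyme binds cofactor A, closes to F, and captures trap L:

E + A ⇌ EA ⇌ FA ⇌ FAL ⇌ FAX + H⁺

Saturation eliminates the waiting times for binding. Neglecting reversal, two first-order waits remain:

1/k_lim ≈ 1/k_close + 1/k_chem

Neither contains [L]. If losing the histidine makes deprotonation slow, the plateau approaches k_chem, however much pyrazole she adds.

Only k_chem depends on the trap's identity, so she should change traps. She should record tryptophan quenching (excitation 295 nm, emission 320–340 nm) with pyrazole, trifluoroethanol, which forms no adduct, and caprate, which is already ionized. She should vary both cofactor and trap, treating wild type identically. A large slowdown confined to one trap implicates its chemistry.

She can then fit the fastest trap's curves globally to the reversible scheme, giving each species its own fluorescence factor. Provided traps bind after closure, the same closing and reopening constants must serve them all. These remain model-dependent estimates, since even the fastest trap may contribute some delay.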